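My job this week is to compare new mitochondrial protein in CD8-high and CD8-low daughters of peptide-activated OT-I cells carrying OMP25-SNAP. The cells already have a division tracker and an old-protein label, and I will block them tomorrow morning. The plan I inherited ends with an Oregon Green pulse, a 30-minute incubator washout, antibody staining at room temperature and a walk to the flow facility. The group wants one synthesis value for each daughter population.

Adding up those last steps, I get an hour or more between labeling and measurement. Autophagy can lower this signal within 30–60 minutes at 37°C, especially in cells with little old label. Two daughters could make equal amounts and still look different by the time I read them.

So I need the cytometer ready when the pulse ends. After 30 minutes with 5 µM dye at 37°C, I will do three cold washes, spinning five minutes at 4°C, stain CD8 briefly on ice and acquire straight away. Tagged cells must clearly exceed tag-negative and freshly blocked controls, or I will need more washes or less dye.

For each daughter gate, split by old-label intensity, S(t) is the median minus the time-matched tag-negative median. I will report S(0), noting that it still includes earlier turnover.

The warm incubation becomes its own experiment, with 20 nM bafilomycin A or vehicle added right after labeling and readings at 30, 60 and 120 minutes. S(t)/S(0) gives retention. If dim cells appear only later and bafilomycin makes them fewer, I will attribute them to clearance.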